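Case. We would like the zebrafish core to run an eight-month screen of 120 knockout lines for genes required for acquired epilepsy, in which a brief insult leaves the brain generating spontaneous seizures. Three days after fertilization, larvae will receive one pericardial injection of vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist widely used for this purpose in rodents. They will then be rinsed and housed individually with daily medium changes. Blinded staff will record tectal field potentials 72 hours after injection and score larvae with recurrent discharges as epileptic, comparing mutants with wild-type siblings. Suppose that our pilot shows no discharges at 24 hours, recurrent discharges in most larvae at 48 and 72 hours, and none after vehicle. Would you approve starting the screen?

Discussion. A quiet day followed by recurrent discharges looks like the latent period of acquired epilepsy, but I need to see what else could produce it. Injection injury or electrode damage should affect vehicle larvae too, and they show nothing. Blinding makes scoring bias unlikely. So I accept that kainate causes the discharges.

Was the insult brief, though? That assumption comes from rodents, which clear most of a dose within hours. Here the drug goes inside a three-day-old larva with immature excretory organs. Kainate is charged at physiological pH, and as far as I know it undergoes little metabolism. Being water-soluble does not help it cross skin, so rinsing and changing the medium may remove very little. Taking tissue as roughly water, 5 mg/kg at a molecular weight of 213 gives about 23 micromolar, a concentration that can activate glutamate receptors. Substantial retention could therefore matter.

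Does the silence at 24 hours rule that out? I would expect a lingering convulsant to act early if it reached its targets promptly. But it could enter the brain slowly, or the rapidly developing circuits could become sensitive to it a day later. Either would give exactly this pilot result. I cannot tell whether the brain has been lastingly changed or is still being stimulated, and sibling comparisons would not separate the two. Eight months could yield genes for drug handling and acute sensitivity.

An antagonist would not settle it, since blocking glutamate receptors can suppress true epilepsy too. I would measure kainate by mass spectrometry in pooled, dissected brains shortly after injection and at 24, 48 and 72 hours, with sensitivity well below active concentrations. Retention is unproven, but I think it more likely than not.

I would not approve the screen yet. If kainate falls to inactive levels while discharges continue, I would start. If it persists, the model needs an insult that demonstrably ends before any lines are committed.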